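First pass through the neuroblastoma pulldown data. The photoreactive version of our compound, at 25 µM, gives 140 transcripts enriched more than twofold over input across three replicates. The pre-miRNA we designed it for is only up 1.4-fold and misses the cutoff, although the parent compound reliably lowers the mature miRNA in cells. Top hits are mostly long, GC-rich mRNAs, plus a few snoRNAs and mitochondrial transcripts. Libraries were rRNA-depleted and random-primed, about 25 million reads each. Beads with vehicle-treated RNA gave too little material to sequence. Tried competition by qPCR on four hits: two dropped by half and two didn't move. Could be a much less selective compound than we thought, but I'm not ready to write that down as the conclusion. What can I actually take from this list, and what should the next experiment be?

You have a list of RNAs the probe captures, which doesn't yet show that the parent is unselective. Enrichment over input includes nonspecific photolabelling and bead binding, and long, GC-rich or abundant structured RNAs are typical background. Mitochondrial hits could reflect probe accumulation there. The two competed hits are plausible binders, but four tests can't be extrapolated to 140.

The pre-miRNA isn't excluded either, because standard random-primed libraries recover short hairpins poorly. Check its raw counts before trusting 1.4-fold.

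I'd proceed in this order:

1. Run a precursor-specific qPCR on your existing input and pulldown RNA, distinguishing pre- from pri-miRNA, and plot the sequencing enrichment against length and GC content.

2. Confirm that the probe still lowers the mature miRNA, then titrate it at 1, 5 and 25 µM by qPCR. Choose the dose giving the best recovery of precursor relative to two unrelated transcripts.

3. Check whether the probe carries its tag during irradiation. Preinstalled desthiobiotin or its linker can crosslink enough unrelated RNA to hide a real target, even one that competes well. This is less certain for biotin or in cells, so test a tagged control lacking the binding portion. If it captures much RNA, switch to an alkyne probe and click the tag on afterwards.

4. Sequence triplicates of probe, probe plus 10- to 20-fold excess parent (solubility permitting) and a matched control probe lacking the binding portion. That control should give the background library that vehicle couldn't. Call hits only if they beat the control and are competed.

If the precursor still isn't captured, test binding and Dicer inhibition in vitro and measure precursor levels in treated cells. Accumulation would support blocked processing, while falling pri-miRNA would suggest an upstream effect.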